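Being fed is not the same as being adequately fed, and experiments often confuse the two.

Put *Erwinia* bacteria in yeast paste on plain agar, and fly larvae feed there contentedly. Put that paste on nutrient agar, and they flee, probably because the bacteria now have the resources to make something repellent.

Wean maternally separated mouse pups early onto recovery gel, and they are underweight, with high stress hormone. On moistened chow they are nearly normal, so malnutrition may be responsible. An overlooked diet hides one effect and seemingly creates the other.

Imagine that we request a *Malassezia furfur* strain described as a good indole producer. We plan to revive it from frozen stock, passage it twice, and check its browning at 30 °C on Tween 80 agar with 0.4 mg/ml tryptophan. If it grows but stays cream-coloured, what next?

We would be testing performance on minimal rations, where a shortage can pass for a defect. The agar is our gel, and just as people blame separation, we might blame freezing and discard a sound stock.

Before ordering another vial, remember that capable strains can stay pale on Tween 80 agar at up to 0.5 mg/ml tryptophan, possibly for want of inorganic sulfur. Try peptone-free mDixon, with and without tryptophan. If it remains pale, try a salts and lipid medium with 15 g glucose and 0.5 g MgSO4 per litre. Unlike the fly experiment, this calls for selective feeding, so add no peptone or ammonium. Allow about ten days, and take tryptophan-dependent browning on either base as evidence that the strain still makes pigment.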